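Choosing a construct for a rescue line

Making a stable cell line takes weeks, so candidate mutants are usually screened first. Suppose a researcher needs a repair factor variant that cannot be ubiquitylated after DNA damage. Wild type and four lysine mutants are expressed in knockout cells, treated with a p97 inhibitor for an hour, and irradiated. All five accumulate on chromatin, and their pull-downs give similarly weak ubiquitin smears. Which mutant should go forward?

None can be chosen until wild type shows clear induction. Like proteasome blockade, prior p97 inhibition can stifle new ubiquitylation, probably by draining free ubiquitin. Even a modifiable protein may then collect on chromatin with little ubiquitin attached.

Rescreen without inhibitor, preparing denatured, nuclease-treated lysates soon after irradiation. Divide each ubiquitin signal by recovered protein and compare it with the unirradiated value. Advance a mutant that loses induction while retaining its other activities. Suppression is not seen in every laboratory, so also compare wild type with and without pretreatment.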